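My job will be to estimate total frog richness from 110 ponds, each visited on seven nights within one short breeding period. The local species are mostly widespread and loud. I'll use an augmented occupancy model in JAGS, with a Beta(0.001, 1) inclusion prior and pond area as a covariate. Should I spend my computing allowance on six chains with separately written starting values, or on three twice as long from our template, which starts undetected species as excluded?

The familiar objection is that occupancy might change between visits, but the short season makes closure reasonable. What catches my attention is that so much effort on such obvious animals should leave hardly anything unfound. That sounds like an easy computation. Yet if one variable is locked whenever any of its many dependants is active, a chain can stay still for ages, and stillness looks a lot like certainty.

An included frog species is locked in for as long as the model places it in even one of 110 ponds. This is a plausible account of the trouble, though an untested one. What is established for this setup is that indicators mix very slowly when almost no species were missed, and that these surveys give the worst R-hat for richness, above 1.5 and up to infinity. With the template, all three chains might remain at the observed count, and I couldn't tell whether the narrow interval came from the frogs or the starting values.

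I'll take the six chains, since doubling the length is no assured cure. Two will start with no undetected species included, two with half, and two with all. That should help expose sticking, although it may not remove it. I'll confirm from a pilot fit that the expected missed fraction is near zero, assess the hyperparameters apart from richness, and plot richness chain by chain. If the chains stay stuck, I'll say so next to the estimate.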